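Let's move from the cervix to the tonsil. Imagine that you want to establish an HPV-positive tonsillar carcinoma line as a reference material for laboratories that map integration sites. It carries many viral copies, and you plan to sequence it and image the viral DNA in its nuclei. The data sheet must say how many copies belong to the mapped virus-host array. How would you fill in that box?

Most of you would look for one breakpoint pair, one bright spot and matching viral and flanking copy numbers, then write down the total. But a virus-only tandem array can be present with all three. We know that from HPV16 subclones of the cervical line W12. For your tonsil line it's an open question, so you check.

Stretch the DNA and do fiber-FISH, with 500 ng of viral probe per 20 µL and a counterstain. Look at every virus-positive fiber. Spaced signals mean alternating virus and host, and long solid tracks mean virus alone. Can you count fibers to get the split? No. They often snap within arrays, and their proportions aren't copy proportions.

For the split, you need a Southern blot of the passage you sequenced, with a full-length viral probe and a diluted viral standard. One digest uses a non-cutter, to expose episomes. The other uses a single-cutter that separates junction bands from genome-length DNA, which comes from head-to-tail repeats or episomes. Take the junction bands' fraction of that signal, multiply by total copies, and write that approximate average in the box.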